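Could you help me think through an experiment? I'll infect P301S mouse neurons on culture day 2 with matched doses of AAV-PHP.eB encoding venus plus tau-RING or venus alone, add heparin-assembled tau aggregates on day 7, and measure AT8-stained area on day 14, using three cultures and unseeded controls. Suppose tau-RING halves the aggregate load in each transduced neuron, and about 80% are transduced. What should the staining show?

The arithmetic gives me a starting point. If 80% of neurons carry half their usual load and 20% carry all of it, the total is 0.8 × 0.5 + 0.2, or 60% of control. Now I'll imagine the staining misled me despite clean controls, and ask where that could have happened.

My first suspect is the antibody, because tau-RING is itself tau and can carry the AT8 epitope. Soluble fusion and normal developmental tau phosphorylation would show up in unseeded wells, but fusion that becomes phosphorylated only after joining aggregates would not. To erase the benefit, it would have to double the staining of the remaining aggregates. That seems unlikely, since incorporation clusters the RING and triggers degradation, and any fusion that persists is part of the aggregate load anyway.

I also wonder whether area follows load. An inclusion that becomes half as bright could keep much of its outline, while a faint one could drop below threshold. This would matter greatly if the signal came mainly from saturated cell bodies. In seeded neurons, though, much of it lies in scattered neuritic threads, whose number and length should fall with load. I expect some departure from proportionality, but not enough to hide the effect.

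Finally, toxicity that needs both seeds and tau-RING could remove stained neurites while unseeded wells looked healthy. Explaining the whole reduction would take a loss of roughly 40%, which is unlikely to pass unnoticed in the venus images of the seeded wells.

I would therefore expect seed-induced AT8 area to be about 60% of the venus-only value, a reduction of roughly 40%, after subtracting each vector's unseeded background. Venus-positive neurons should show about half the control staining, while the untransduced fifth should look much like controls and contribute about a third of the remaining signal. Unseeded cultures should show little aggregate-like staining.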